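Two bursts of spikes, half a cycle apart, often appear in thalamic neurons when alternating current is applied to the cerebellum. The usual locking score averages spike timings as arrows around a circle. Opposite arrows cancel, so a tightly driven cell scores near zero.

The kinase Akt binds a tiny share of the cell's TSC protein complexes. Collecting all those complexes can show no change in their composition, because the unbound majority dominates. Collecting Akt instead isolates the few that differ.

Both summaries lose a strong effect by combining components that behave differently.

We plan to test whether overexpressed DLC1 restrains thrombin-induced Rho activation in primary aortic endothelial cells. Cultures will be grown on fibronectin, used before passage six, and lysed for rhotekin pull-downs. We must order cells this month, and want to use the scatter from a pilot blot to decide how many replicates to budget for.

A replicate calculation assumes that the measurement retains the effect, yet this one sums over the entire cell. Rho at the basal membrane corresponds to the Akt-bound complexes, and the remaining Rho to the majority. The spike example is a looser match, since no opposing response is needed here, and no rescoring will recover location from a blot.

DLC1 can abolish basal activation while total RhoA-GTP rises normally. If aortic cells share this behaviour of umbilical vein cells, extra pull-downs would only make a false negative look more convincing, so base the budget on imaging.

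1. Coexpress the active-Rho relocation sensor dT-2xrGBD with GFP, GFP-DLC1 or catalytically dead DLC1, on fibronectin-coated glass.
2. Record the basal plane by total internal reflection fluorescence (TIRF) every 10 seconds, for 3 minutes before thrombin and 12 afterward.
3. Divide background-subtracted footprint intensity by its prestimulus mean, and compare at 2 minutes.
4. Set the sample size from this pilot, since the effect size is only loosely known, allowing at least three independent experiments.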